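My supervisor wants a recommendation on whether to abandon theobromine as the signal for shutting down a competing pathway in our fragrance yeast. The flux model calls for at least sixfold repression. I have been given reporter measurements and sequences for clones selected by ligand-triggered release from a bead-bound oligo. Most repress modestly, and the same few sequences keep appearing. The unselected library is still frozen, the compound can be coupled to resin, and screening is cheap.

I can't reject theobromine from these clones. Capture selection removes aptamers whose folds hide the docking sequence, so the apparent ceiling may belong to the selection.

Before recommending anything, I'll take the original library through about ten rounds of column SELEX and assay individual late-round clones, however inactive the pools seem. About 3/f clones gives 95% odds of meeting a switch at frequency f, meaning 600 for one in 200. A stronger switch is possible, though far from assured. I'll base the decision on the best retransformed clone from either route.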